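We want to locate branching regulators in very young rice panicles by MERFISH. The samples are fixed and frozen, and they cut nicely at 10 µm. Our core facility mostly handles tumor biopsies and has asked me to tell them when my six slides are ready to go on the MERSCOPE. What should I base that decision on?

Facilities usually wait for transparency, but cell walls probably survive clearing, so usable panicles may never pass. Digest with proteinase K for one day at 47 °C, then hold without enzyme at 37 °C for one to four days. Compare DAPI-channel autofluorescence at identical settings before and after a 3–8 hour photobleach preceding hybridization. Check again on the run day, bleaching another 3 hours if it is bright. Load when background has dropped and DAPI-stained nuclei are distinct, even with tissue showing. This rests on limited wheat experience, so decode one rice slide first.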